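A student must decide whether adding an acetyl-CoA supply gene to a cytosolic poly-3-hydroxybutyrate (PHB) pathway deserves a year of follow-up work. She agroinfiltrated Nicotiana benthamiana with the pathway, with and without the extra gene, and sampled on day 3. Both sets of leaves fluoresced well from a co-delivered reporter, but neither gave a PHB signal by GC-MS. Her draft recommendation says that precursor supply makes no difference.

Question 1: Is her recommendation justified?

No. Cytosolic PHB accumulates slowly and can be undetectable at days 3–5 despite peak expression. Two blanks cannot reveal a difference.

Question 2: What should she do?

She should start again, re-infiltrate the same areas with fresh, identical mixtures on day 5, and harvest on day 13, treating pathway-free controls alike. She should record damage instead of sampling early to avoid it.

Question 3: When can she judge the gene?

She can judge it once her reference exceeds both the controls and the quantification limit.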